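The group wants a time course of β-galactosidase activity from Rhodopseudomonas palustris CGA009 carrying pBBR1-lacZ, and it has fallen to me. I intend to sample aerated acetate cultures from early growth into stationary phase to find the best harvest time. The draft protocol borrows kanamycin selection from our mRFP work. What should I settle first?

I must put lacZ on a gentamicin-marked backbone and grow the cells with 300 µg/mL gentamicin sulfate. That gives several or more plasmids per chromosome and severalfold more activity. With kanamycin, this construct sits below one copy per chromosome despite continued growth, so I would be optimizing the harvest of a culture short of the gene.

The borrowed protocol is misleading because pBBR1-mRFP really does perform equally well with both drugs. Changing the cargo ends that equivalence. Perhaps kanamycin kills plasmid-free cells too slowly, or perhaps resistant mutants take over, an idea that nobody has tested. I would pick gentamicin in either case.

To confirm maintenance across my time course, I'll follow three independent transformants and save total DNA alongside the first and last enzyme samples. I'll divide marker copies by chromosomal dxs copies using qPCR, with wild type and gentamicin-marked pBBR1-mRFP as controls. A value below one would send me to try integration into pRPA. With several copies and agreeing clones, I'll harvest at the activity peak.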